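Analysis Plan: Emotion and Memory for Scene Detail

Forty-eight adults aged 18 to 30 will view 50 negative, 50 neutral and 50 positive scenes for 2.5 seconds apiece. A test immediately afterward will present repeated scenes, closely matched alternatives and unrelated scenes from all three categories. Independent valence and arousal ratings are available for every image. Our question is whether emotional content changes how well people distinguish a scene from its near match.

Participants will answer "old," "similar" or "new" under scripted instructions, because old/new testing would credit unretrieved originals as detected changes. The primary outcome, P(similar | near match) − P(similar | unrelated), will be computed per participant and valence and entered into a repeated-measures ANOVA.

We will also report P(new | near match) − P(new | repeat). This index may reverse the ordering of emotional and neutral scenes and will not be interpreted as success. Before attributing differences to valence, we will compare high- and low-arousal halves within each category, matched on valence ratings.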